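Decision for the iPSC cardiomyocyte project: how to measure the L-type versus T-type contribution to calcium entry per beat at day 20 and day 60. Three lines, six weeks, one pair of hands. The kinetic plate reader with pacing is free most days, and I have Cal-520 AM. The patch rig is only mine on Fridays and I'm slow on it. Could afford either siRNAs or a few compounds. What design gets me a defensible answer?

Buy the compounds, use the plate reader for the main comparison, and spend Fridays on a small patch validation. siRNA knockdown is slow, partial and hard to match across ages. Six weeks also means your day 60 cells must already be at least about three weeks old, so check that today.

The main catch is that Cal-520 reports entry plus the sarcoplasmic reticulum (SR) release it triggers, so you need an SR-disabled condition to estimate entry.

1. Use week one to optimise. Replate monolayers five to seven days before each assay, load with 2 to 5 µM Cal-520 AM for 45 to 60 minutes, and record at 37 °C. Pace just above the spontaneous rate, ideally at the same frequency for both ages.
2. Compare vehicle, nifedipine (0.03 to 3 µM), TTA-P2 (1 µM) and both together, with DMSO matched at 0.1% or less. Avoid mibefradil, which also blocks L-type channels, and protect nifedipine from light.
3. Run these with the SR intact and after about 30 minutes in 10 µM ryanodine plus 1 µM thapsigargin. Confirm in spare wells that 10 mM caffeine no longer releases calcium.
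4. Read each well before and ten minutes after the blocker, normalising amplitude and initial rate of rise to baseline and vehicle. Score wells that lose pacing separately, since a missed beat can look like complete block.
5. Aim for four to six wells per condition and three differentiations per line, treating the differentiation as your replicate.
6. On Fridays, patch one line at both ages, aiming for five or six cells each. In sodium-free solution with caesium inside, compare steps from −90 and −50 mV, and confirm the difference current with TTA-P2.

Report the results as blocker-sensitive fractions, which need not sum to 100% because block changes the action potential. A negligible T-type share is plausible, as these cells are often depolarised enough to inactivate it. If SR-disabled signals are too small, or you need absolute entry per beat, switch Fridays to action potential clamp and integrate the drug-sensitive currents.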